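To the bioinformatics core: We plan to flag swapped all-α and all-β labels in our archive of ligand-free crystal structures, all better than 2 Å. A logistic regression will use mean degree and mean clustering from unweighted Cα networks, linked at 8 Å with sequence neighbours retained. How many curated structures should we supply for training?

Before counting structures, look at the threshold that turns your distances into links. A generous threshold can make different arrangements look alike, and more samples only describe that overlap more precisely.

At 8 Å, helices and sheets probably both fill with triangles. Their averages overlap heavily, so you would flag sound labels, miss swapped ones, and perhaps decide that two averages are too crude.

The cutoff is the main obstacle. Those same averages separate the classes near 5.5 Å, although the window is narrow and collapses by 5.0 Å. Please send a few hundred structures per class, since twenty can hide overlap. We will sweep from 5.0 to 8.5 Å, sampling finely between 5 and 6 Å, choose the cutoff on training data, and measure each class's accuracy on held-out families before flagging anything.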